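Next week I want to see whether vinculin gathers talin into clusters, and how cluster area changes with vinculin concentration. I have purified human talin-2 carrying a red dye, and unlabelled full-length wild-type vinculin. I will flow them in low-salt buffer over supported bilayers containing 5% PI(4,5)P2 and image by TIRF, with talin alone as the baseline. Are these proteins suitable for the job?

Go ahead with the wild-type vinculin I already have. It clusters talin-2 on supported bilayers with 5% PI(4,5)P2, and needs no crowder to do so.

The case that calls for an engineered protein is the one where vinculin alone has to drive talin-2 into droplets in crowded, low-salt solution. There, wild type, D1 and vinculin with just one head–tail contact disrupted all fail, and I would want full-length N773A/E775A/K944Q/R945Q/K1061Q to release both contacts. My proteins will be meeting on a PI(4,5)P2 membrane, so cloning that mutant would only delay an experiment that works with the natural protein.

My labelling is also the right way round, given that SNAP-labelled vinculin can alter condensation on membranes. I will check that each bilayer is continuous and fluid, hold talin and salt constant, and vary only the vinculin. Every field gets the same exposure, incubation time and threshold, and I will compare cluster area with the talin-only lanes.

I will make the vesicles on Monday and run the wild-type titration on Tuesday.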